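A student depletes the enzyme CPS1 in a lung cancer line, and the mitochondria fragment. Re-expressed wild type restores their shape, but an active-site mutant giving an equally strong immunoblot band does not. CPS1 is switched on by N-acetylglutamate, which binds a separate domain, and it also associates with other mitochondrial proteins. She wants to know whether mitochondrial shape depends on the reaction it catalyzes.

**1. Has she shown that catalysis is required?**

No. The substitution could also disturb conformation or partner binding, which equal bands cannot exclude.

**2. What should she build next?**

She should disable CPS1 by other routes, including changing one residue that directly contacts N-acetylglutamate, then match expression and measure activity and rescue. Another active-site mutant might repeat the same hidden defect.

**3. What if her inactive mutants disagree?**

Rescue carries more weight. One variant that restores shape, once checked for residual activity, argues that catalysis is dispensable. Uniform failure only makes a requirement more plausible.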